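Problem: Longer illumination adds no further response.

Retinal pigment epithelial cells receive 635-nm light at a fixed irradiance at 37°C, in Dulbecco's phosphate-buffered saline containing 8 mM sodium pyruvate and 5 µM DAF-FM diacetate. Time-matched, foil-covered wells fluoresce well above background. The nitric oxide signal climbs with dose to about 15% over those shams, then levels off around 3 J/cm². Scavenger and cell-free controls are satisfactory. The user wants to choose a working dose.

A disappointing response can come from the exposure buffer when fuel is omitted, which can erase the rise, or replaced with succinate, which can reverse it. Both tend to leave shams dim. These cells already have 8 mM pyruvate, and their shams are bright, so that explanation does not apply.

Read the curve as an ordinary plateau. Calculate 100 × (exposed − sham)/sham at each dose and choose the lowest dose that reliably reaches the maximum, here about 3 J/cm². Keep the present buffer and irradiance, and proceed with the experiment.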